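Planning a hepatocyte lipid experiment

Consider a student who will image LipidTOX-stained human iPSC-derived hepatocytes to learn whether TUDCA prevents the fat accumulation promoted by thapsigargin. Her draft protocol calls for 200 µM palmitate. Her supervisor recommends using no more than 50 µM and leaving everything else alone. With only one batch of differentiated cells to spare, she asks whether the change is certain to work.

Yes, for revealing rescue in the line and conditions where this behavior is established. There, TUDCA lowers lipid at 0–50 µM palmitate, has a weaker effect at 100 µM, and has none at 200 µM. Her draft would miss a real response. The price of the change is a signal one-third to one-half as large.

She should apply 500 µM TUDCA or vehicle, followed by 1 µM thapsigargin and 25 µM oleate with either 0 or 50 µM palmitate. Each load needs a fatty-acid-only partner, against which the lipid added by thapsigargin is measured. Carrier and thapsigargin-only wells complete the plate, with albumin constant throughout. Lipid per cell and nuclear counts are read after 18 hours.

Another line or albumin ratio may move the thresholds, in which case she should include her original load for comparison and continue where rescue is clear.

Showing that ER stress is responsible takes one further experiment. She should adopt the advice, then test whether an unrelated chaperone or a pathway knockdown also decreases both lipid and stress markers.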